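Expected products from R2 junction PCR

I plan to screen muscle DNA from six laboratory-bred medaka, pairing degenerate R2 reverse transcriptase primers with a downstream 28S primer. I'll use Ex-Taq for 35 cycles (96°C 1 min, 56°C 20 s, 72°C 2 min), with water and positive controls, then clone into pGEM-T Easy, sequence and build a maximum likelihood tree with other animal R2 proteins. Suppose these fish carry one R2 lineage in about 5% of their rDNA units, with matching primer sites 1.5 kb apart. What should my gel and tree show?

Let's start with what this assay relies on in arthropods, where it was developed. It needs R2 inserted at a conserved 28S site, a recognisable reverse transcriptase sequence and enough copies to amplify. Our medaka meet those conditions: the primer sites match, and 5% of an rDNA array of roughly hundreds of units gives us several to tens of copies per genome. Uninserted units bind only the 28S primer, so they don't amplify exponentially. Two minutes is ample extension for 1.5 kb, and Ex-Taq leaves overhangs suitable for pGEM-T Easy.

Could we be amplifying R2 from a parasitic fluke instead? The conserved 28S primer might allow it, and our water control wouldn't reveal it. But flukes that encyst in fish muscle generally need a snail host, which laboratory breeding normally excludes. The parasite's template would also have to compete with a matching, multicopy target present in every fish cell. That is very unlikely here, and the 28S flank in our clones gives us an additional check if it is long enough to be distinctive.

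So we expect a band at about 1.5 kb in all six fish, the expected positive-control product and a blank water lane. The clones should run from the reverse transcriptase region through the R2 3′ end into 28S. Their translated sequences should form one tight medaka cluster among the animal R2 proteins, with small differences from copy variation and polymerase errors.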